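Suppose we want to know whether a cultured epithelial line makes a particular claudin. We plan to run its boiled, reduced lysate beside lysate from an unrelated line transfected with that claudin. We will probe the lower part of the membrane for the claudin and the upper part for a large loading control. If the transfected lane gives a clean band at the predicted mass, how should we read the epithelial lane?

Start with what produces a band. The gel separates whatever forms of a protein survive sample preparation, and the antibody marks those it recognizes, along with anything it cross-reacts with. The predicted mass describes only a single, unmodified chain.

The transfected lane therefore shows that the antibody recognizes the claudin as those cells make it. To locate the endogenous protein from that lane, you must also assume that both forms migrate alike. That assumption can fail: an endogenous claudin can run at about four times its predicted mass, even after boiling and reduction, while the transfected protein runs as predicted. The reason is not established. Such a band would land on the piece of membrane that never meets your claudin antibody, and you would call the protein absent.

You need an identifier that works at any position. Lowering the claudin's mRNA lowers the signal that depends on it, wherever that signal sits. Two independent knockdowns make an off-target explanation unlikely. The procedure follows from this.

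1. Prepare cells with two independent shRNAs, separately, and a non-silencing control. Match confluence and differentiation, which can themselves change claudin levels.
2. Lyse in RIPA buffer with protease and phosphatase inhibitors, and add LDS sample buffer with 100 mM DTT.
3. Split each sample. Heat half at 100 °C for 10 minutes and warm half to 37 °C.
4. Load 20 μg per lane on one gel, resolving and transferring roughly 15 to 250 kDa.
5. Probe the uncut membrane and image every lane in full.
6. Find the band that falls with both shRNAs. If it runs high only after boiling, suspect aggregation and stop boiling. If none falls, verify knockdown by qPCR before rejecting the antibody.

Answer the expression question from the knockdown-sensitive band, and report its apparent mass together with your sample preparation.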